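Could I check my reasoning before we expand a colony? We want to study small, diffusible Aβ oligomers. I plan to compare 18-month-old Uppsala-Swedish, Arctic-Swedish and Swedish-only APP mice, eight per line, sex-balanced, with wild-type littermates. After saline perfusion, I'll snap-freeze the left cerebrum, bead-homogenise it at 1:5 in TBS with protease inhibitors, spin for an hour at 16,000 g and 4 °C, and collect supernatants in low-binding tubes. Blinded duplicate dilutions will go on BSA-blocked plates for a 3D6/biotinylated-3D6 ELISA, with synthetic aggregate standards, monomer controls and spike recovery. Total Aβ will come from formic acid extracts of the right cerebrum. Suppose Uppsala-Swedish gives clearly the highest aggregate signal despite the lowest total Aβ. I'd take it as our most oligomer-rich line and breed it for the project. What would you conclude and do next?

Your interpretation depends on what the Aβ in that supernatant was doing before you homogenised the brain. At eighteen months, much of it will be in deposits. Bead beating can break these into short fibrils and fragments, and an hour at 16,000 g will leave many of them suspended. Because 3D6/3D6 detects assemblies with at least two accessible N-termini, a plaque fragment can register just as a small, diffusible oligomer does.

This need not affect the lines equally. The Uppsala deletion removes six residues from the middle of Aβ and favours rapid fibril formation, while the Arctic and Swedish-only lines form structurally different deposits. Loosely packed material could shed fragments more readily than dense cores, or expose more epitopes. The highest aggregate signal alongside the lowest total Aβ could therefore mean that Uppsala-Swedish deposits disperse most easily. Dividing by total Aβ would only amplify that impression.

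Other explanations concern me less. Both the Uppsala and Arctic mutations lie outside the 3D6 epitope, so simple loss of recognition is unlikely. Your monomer controls address monomer cross-reactivity, spike recovery tests matrix interference, and perfusion and low-binding tubes limit blood contamination and adsorption. None of these, however, establishes the size of the captured particles or whether they were free in the tissue.

I would conclude only that Uppsala-Swedish yields the most ELISA-reactive aggregate in this extract, and hold off expanding the colony. I am fairly confident the fragment risk is substantial, although the line could still prove oligomer-rich. I would make two changes before choosing. First, spin the extracts at 100,000 g or more for an hour and size-fractionate the supernatants, comparing lines by ELISA on the small-oligomer fractions. Second, repeat that comparison on material allowed to diffuse from gently minced tissue into buffer, without beads. Breed Uppsala-Swedish only if its lead persists among small species released without homogenisation.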